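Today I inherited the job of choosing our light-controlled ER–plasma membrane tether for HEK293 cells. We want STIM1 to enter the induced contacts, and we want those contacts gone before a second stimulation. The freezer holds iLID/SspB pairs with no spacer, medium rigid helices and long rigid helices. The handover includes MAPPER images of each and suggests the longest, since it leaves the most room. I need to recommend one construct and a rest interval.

What stands out is that the helices making room for STIM1 also affect reversibility. I might have expected distant partners to separate more readily, but longer rigid spacers give faster formation, bigger islands, slower dissolution and a higher final level. Our two requirements therefore compete.

I will compare all three at equal expression and light dose, segmenting the plasma membrane partner to obtain contact area fraction. Formation gets the fit A(t) = A₀ + ΔA(1 − exp(−k_on·t)). Recovery, imaged without activating light, gets A(t) = P + (A_peak − P)exp(−k_off·t), with P unconstrained. I need both half-times, each ln2/k, plus the residual, (P − A₀)/(A_peak − A₀). Waiting several half-times only brings me near P, so the rest interval must come from seeing an actual return to baseline.

Narrow gaps can exclude STIM1, and MAPPER labels contacts at all these spacings, so I must image STIM1 itself. I will recommend the shortest tether that admits it adequately. If that one does not reset during an extended recording, we should use fresh cells for each stimulation.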